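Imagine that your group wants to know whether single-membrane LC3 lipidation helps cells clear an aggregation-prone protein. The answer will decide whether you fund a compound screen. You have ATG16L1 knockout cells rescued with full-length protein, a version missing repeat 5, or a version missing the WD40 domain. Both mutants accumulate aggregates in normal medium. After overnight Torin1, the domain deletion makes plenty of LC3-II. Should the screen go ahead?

First measure basal turnover, because those aggregates formed in unstimulated cells. Label expression-matched lines and the knockout with azidohomoalanine for 18 hours, chase for two, and measure the label remaining 12 hours later. Compare untreated lines directly. More retained label means less degradation, and normalizing each line to its own untreated control would erase that difference.

Why bother, given that strong band? Without its WD40 domain, ATG16L1 can respond hours late and catch up overnight, while resting turnover stays near knockout levels. Poor canonical autophagy alone could explain your aggregates. Look for the lag at 0, 1, 3, 6, 12 and 24 hours, subtracting normalized LC3-II without bafilomycin from that with it.

The repeat 5 mutant offers no independent support. A broken propeller is worse than an absent one, essentially stopping canonical lipidation and potentially blocking FIP200 binding at a site you never touched.

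Labs disagree about the cost of domain removal, so check your own cells. Then test aggregate clearance with the more selective K490A mutant before spending the money.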